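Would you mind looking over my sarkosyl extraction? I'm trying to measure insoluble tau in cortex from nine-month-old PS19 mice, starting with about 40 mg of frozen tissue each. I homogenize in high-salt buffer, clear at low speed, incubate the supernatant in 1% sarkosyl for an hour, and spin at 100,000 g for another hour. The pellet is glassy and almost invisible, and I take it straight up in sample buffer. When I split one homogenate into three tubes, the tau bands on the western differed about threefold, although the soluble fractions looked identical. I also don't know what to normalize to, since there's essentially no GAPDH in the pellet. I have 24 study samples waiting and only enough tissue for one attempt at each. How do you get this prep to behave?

Your chemistry sounds fine, and a glassy, nearly invisible pellet is normal. The threefold scatter most likely comes from losing part of that pellet or failing to dissolve it, with supernatant carryover next on the list.

Homogenize at a fixed ratio, such as 10 volumes, with protease and phosphatase inhibitors. Keep the clearing spin identical, since harder spins remove aggregates, and save that pellet and some cleared input. Take equal protein in equal volumes into the sarkosyl step. Mark the outer wall of each ultracentrifuge tube, then pipette off the supernatant from the opposite side as soon as the rotor stops. Gently add about 500 µL of sarkosyl buffer, spin again at 100,000 g for 30 minutes, and remove the last drops with a gel-loading tip. The wash matters because PS19 cortex has so much soluble tau.

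Put 40 to 50 µL of SDS sample buffer directly on the marked spot and let it soak for 20 to 30 minutes at room temperature. Bath sonicate in the same tube before transferring, since an intact pellet readily sticks inside a tip. Heat at 95°C for five to ten minutes and freeze in aliquots, which gives you several blots per extraction.

GAPDH should be absent from a clean pellet. Normalize to starting material by loading the same fraction of each pellet and reporting tau per milligram of input protein. Run a pooled reference on every gel and a dilution series to confirm linearity. Probe for total human tau, plus AT8 or PHF1.

Before touching the study samples, repeat your three-way split on spare aged PS19 tissue and load each extract twice. Disagreement between duplicate lanes implicates solubilization or blotting, while disagreement only between tubes implicates recovery. Aim for agreement within about 20%, then process the 24 in batches balanced by group, keeping every supernatant. If it still scatters, dissolve pilot pellets in 5 M guanidine and dilute for a human tau ELISA with matched standards.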